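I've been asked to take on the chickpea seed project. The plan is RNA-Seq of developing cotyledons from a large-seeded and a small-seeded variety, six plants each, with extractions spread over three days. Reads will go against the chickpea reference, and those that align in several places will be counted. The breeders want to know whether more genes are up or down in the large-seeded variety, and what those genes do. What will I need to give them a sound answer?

Above all, I need to search the hit sequences against known nuclear, plastid and mitochondrial rRNAs before I count anything. In immature soybean cotyledons aligned to Wm82.a2 with multimapping, ribosomal DNA (rDNA) segments annotated as genes get through the standard filters and can form a quarter to a third of the lower list. That isn't established for chickpea, but the search costs little, and an up-versus-down tally is exactly what such models would skew.

I'll read the borderline alignments myself. Ribosomal protein genes get their own heading, because they produce real mRNAs and may move against the rDNA models. If nothing matches, I can summarize the list in the ordinary way.

If there are matches, I'll work out each library's rRNA fraction as reads matching rRNA divided by total reads. Each read counts once, however many places it aligns. Then I'll plot the fractions by variety and extraction day and look into any sample that stands apart. I should ask for both varieties to be extracted on each day so that the plot is readable.

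Fractions that track the day within a variety would point to handling. Fractions that track the variety could reflect either extraction or a true difference in making or processing rRNA. Before calling that either way, I'd need fresh RNA from both varieties, extracted side by side and assayed without poly(A) selection or rRNA depletion.

With uneven fractions, my first try will be to drop the rDNA models from the count table, normalize again and retest. That clears them from the list, though it hasn't been shown to improve the calls for other genes.

So if any models match, the breeders will get a separate rDNA count, up and down totals with and without those models, and a functional breakdown calculated from the remaining genes.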